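A photosynthesis researcher naturally assumes that, after several separations, every pigment in a photosystem sample is built in. But loose carotenoid tags along in varying amounts, and can make a mutant's spectrum look altered. One more gentle gradient can make that difference disappear.

An oceanographer may trust washed algae in the same way. Yet selenite clings to their surfaces through saline rinses, enters the extract, and is recorded as selenium inside the cells. Both have taken survival of a cleanup as proof of belonging.

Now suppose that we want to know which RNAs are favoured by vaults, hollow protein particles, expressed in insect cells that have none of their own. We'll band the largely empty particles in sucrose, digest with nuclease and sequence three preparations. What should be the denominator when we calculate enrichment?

Once again we're defining contents as whatever purification leaves, so persistent outsiders will be counted in. The vault is our photosystem or alga, and cellular RNA sedimenting beside it would be our pigment or selenite. Divide by total cell RNA, and a transcript that merely purifies well looks selectively packaged. Extra washing may not help, because this outsider needn't be attached at all.

We know from reovirus that cellular RNA can get through organic extraction, CsCl and benzonase without a capsid. For vaults, we have to check. Process equal numbers of vault-free cells identically, three times, and sequence the same gradient position. That is your denominator, and only RNAs significantly above it become candidates, however plentiful the ribosomal reads.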